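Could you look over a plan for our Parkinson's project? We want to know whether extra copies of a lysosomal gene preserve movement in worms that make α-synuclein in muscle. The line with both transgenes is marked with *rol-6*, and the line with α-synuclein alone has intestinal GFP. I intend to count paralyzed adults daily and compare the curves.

Give both lines the same marker first. In the inducible muscle Aβ assay, informal experience is that Rollers paralyze later than intestinal GFP strains carrying the same construct, which can pass for protection. Whether that extends to α-synuclein is unknown, so you can't assume your markers are neutral.

Obtain or build a Roller control with α-synuclein alone, and run it beside your test line in repeated assays. Blot both for α-synuclein, normalizing to total protein, since separate arrays can express differently. Credit the gene only if the delay persists at similar levels.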